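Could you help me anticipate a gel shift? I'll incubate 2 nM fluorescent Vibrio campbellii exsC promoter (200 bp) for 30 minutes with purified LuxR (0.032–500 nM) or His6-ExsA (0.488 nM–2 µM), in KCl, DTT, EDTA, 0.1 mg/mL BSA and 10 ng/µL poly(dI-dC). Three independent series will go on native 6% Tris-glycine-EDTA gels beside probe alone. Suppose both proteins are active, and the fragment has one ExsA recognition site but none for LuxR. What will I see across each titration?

The straightforward expectation is that ExsA will shift the probe in a concentration-dependent way and LuxR will leave it running like probe alone.

What could undo that is nonspecific binding, since the top lanes contain a 250-fold excess of LuxR or a 1,000-fold excess of ExsA over probe. For this to mislead you, weak binding to ordinary DNA would have to occupy much of the probe despite the competitor. Your probe amounts to roughly 0.26 ng/µL, so poly(dI-dC) is in about 40-fold excess by mass and will take up most of that binding. A recognition site also typically binds its regulator orders of magnitude more tightly than unrelated sequence, and your titrations are wide enough to separate the two. You might get some smearing or slower material at micromolar ExsA, but that would come after the specific complex had formed and would not change the reading.

In the ExsA series, the lowest concentrations should look much like probe alone. A discrete, slower band will then appear and strengthen as the free band fades, until most or all of the probe is shifted. The midpoint depends on the affinity and the active fraction of your preparation, so I can't specify the lane, though tens to a few hundred nanomolar is a reasonable rough guess. ExsA proteins commonly load as two monomers onto one recognition region, so an intermediate band giving way to a slower one would also fit a single site.

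In the LuxR series, the free band should keep essentially the same position and intensity from 0.032 to 500 nM, with no discrete complex building up.

The straightforward expectation holds. Across all three replicates, you should see a saturable shift with ExsA and no specific shift with LuxR.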